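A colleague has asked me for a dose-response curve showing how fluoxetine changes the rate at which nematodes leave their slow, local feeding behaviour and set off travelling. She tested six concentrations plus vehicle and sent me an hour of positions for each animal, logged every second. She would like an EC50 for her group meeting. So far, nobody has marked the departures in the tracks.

My EC50 rests on counting real departures. A Gaussian hidden Markov model can turn isolated jerks into departures, log transform or not, so I might end up plotting jerkiness against dose.

I'll therefore use t emissions with five degrees of freedom and a scale matrix of 0.6 times the covariance, which makes extreme frames weak evidence. My inputs will be speed and acceleration, each as asinh(value/noise), so I need her to track an immobilized worm. Turning angle is too noisy in slow animals. I'll multiply in a Bernoulli term for reversals (v₁·v₂ < 0), computing acceleration as |v₂+v₁|/Δt there and |v₂−v₁|/Δt elsewhere.

Pooling doses, I'll split one fitted state by speed, then iterate forward-backward and weighted moments with a common covariance and switching held at Δt/86,400 s. One unconstrained pass finishes the fit. Each worm's rate is then its departures divided by its dwelling time.

I must confirm that shuffled frames barely switch and that the EC50 withstands changing that time constant. Individual fits should reveal whether the drug simply slows roaming.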